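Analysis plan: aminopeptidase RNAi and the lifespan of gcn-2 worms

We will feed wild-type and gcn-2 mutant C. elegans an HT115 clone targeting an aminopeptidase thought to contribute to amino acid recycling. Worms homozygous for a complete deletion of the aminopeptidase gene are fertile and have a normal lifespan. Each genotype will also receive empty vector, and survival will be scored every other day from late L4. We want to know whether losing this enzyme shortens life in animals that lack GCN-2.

We will use standard strong induction. Knockdown needs to be weakened when the target is essential, because severe loss can then kill wild type and mutant alike and obscure a difference in tolerance. Here, worms with no aminopeptidase gene live normally, so even complete silencing should leave wild type healthy. Our aim is to eliminate the enzyme's function, and residual activity would only make an effect easier to miss.

1. The clone and empty vector will be grown overnight in LB with ampicillin at 50 µg/mL and tetracycline at 10 µg/mL, then subcultured without tetracycline.
2. Both cultures will be induced with 1 mM IPTG for 4 hours, adjusted to equal density and seeded on plates containing ampicillin and 1 mM IPTG.
3. Synchronized late L4 animals will be assigned to the four groups and moved to fresh plates regularly to separate them from progeny. Scorers will be blind to group. Lost, ruptured or bagged worms will be censored, and the assay will be repeated with independent cultures.
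4. Target mRNA will be measured by qRT-PCR to verify that depletion is strong and comparable in the two genotypes.
5. The RNAi-treated genotypes will be compared by log-rank test, and each will also be compared with its own vector control.
6. The effect size for each genotype will be reported as 1 − (mean lifespan on RNAi / mean lifespan on empty vector), with a confidence interval. This accounts for any baseline difference in longevity.

A reproducibly larger loss in gcn-2 animals will indicate that they depend more on the enzyme. If neither genotype responds and knockdown is poor, we will improve the silencing. If neither responds despite strong depletion, we will report no detectable interaction under these conditions, noting that RNAi may leave some protein.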